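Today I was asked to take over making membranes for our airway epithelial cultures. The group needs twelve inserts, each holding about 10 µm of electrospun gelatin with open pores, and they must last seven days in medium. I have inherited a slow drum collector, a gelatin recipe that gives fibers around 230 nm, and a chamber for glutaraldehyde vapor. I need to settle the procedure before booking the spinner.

Most people would frame the gelatin and put it straight into the chamber. That would make handling easier, but my fibers would still sit in wet air, where they can thicken and run together. I cannot escape by diluting the glutaraldehyde, since even 15% would buy me a day in medium at best.

I will therefore build the membrane on a thick layer of polyvinylpyrrolidone (PVP) fibers and treat them together. My instinct says that collapsing PVP should flood the pores. Instead, it seems to act as a moisture sink, leaving the gelatin its original size and giving me a removable support.

First I will lay down about 175 µm of 1.3 MDa PVP from a 10% w/v ethanol solution, starting at 5 mL/h and 10 kV, around 30 °C and 20% relative humidity. The gelatin goes directly over it, with thickness calibrated from the volume dispensed. Everything then waits in the desiccator.

In the fume hood, I will close the stack in the chamber above 25% glutaraldehyde for 90 minutes at room temperature. An hour is unlikely to give me a full week.

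Next I will clamp each piece with gelatin on the seeding side, taking care not to crack the backing. No liquid can touch it beforehand, including disinfecting ethanol. Immersion then removes the PVP. I will follow with four hours in 2 M glycine, two buffered saline washes, and equilibration in medium.

The evidence is slim, so I want my own bare gelatin control at matching area and chamber volume. I will examine both faces by electron microscopy and measure roughly 100 gelatin fibers before and after exposure. A smooth underside is expected. If the top fuses, I can try drier or thicker PVP, though that remedy is untested. Any stiffness measurements will wait until the membrane is wet and free of backing.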